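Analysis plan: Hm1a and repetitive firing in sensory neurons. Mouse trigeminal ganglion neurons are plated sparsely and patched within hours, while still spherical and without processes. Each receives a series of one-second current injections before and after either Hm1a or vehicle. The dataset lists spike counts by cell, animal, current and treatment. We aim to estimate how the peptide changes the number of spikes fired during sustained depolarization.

Spike count per step will be the primary outcome. Such counts can understate drug action in neurons that amplify synaptic input in their dendrites, where a constant synaptic stimulus set for half-maximal spike probability is the better test. Our neurons have no processes and receive no synapses, so that concern does not apply. We will subtract each cell's baseline count from its treated count at every current, then compare Hm1a with vehicle in a mixed model with cells nested within animals. Differences will be reported with 95% confidence intervals.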